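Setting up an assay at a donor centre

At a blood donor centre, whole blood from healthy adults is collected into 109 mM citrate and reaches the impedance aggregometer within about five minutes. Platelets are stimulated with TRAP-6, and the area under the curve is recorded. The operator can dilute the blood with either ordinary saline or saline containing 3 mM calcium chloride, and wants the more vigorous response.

Dilute blood this fresh with an equal volume of warm, calcium-free 154 mM NaCl. Although replacing calcium bound by citrate helps after 30 to 120 minutes, at five minutes the supplemented TRAP response is depressed by roughly 30%. Ordinary saline already gives its full response and so appears to produce more aggregation. Evidence is sparse, and the crossover time is unknown. Verify the choice by testing several donors' split samples in both diluents at your actual delay and at 30 minutes, calculating the mean paired difference and confidence interval for each time.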